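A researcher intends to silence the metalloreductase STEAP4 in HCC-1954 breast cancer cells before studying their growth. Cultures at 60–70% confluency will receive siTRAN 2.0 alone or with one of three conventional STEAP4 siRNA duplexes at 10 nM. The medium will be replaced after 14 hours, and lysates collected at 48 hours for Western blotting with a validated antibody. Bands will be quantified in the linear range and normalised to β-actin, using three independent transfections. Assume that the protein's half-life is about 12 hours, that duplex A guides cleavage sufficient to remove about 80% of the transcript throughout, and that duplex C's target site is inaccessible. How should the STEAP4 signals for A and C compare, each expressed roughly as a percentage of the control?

During the first hours, the cells take up the complexes and load guide strands into Argonaute. With duplex A, STEAP4 transcript and hence synthesis fall to about 20%, while existing protein continues to decay. Changing the medium at 14 hours does not end silencing, because loaded Argonaute remains active for days. With duplex C, the guide cannot reach its site, so synthesis continues.

One concern is whether enough old protein has disappeared by harvest. Forty-eight hours is four half-lives, leaving one sixteenth of the gap between the starting level and the new steady state. The expected signal is therefore 20% plus 80% divided by 16, or 25%. Even a 12-hour delay in onset would raise this only to 30%, so the timing is adequate.

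Another is that duplex RNA might stress the cells and lower STEAP4 regardless of sequence, which the reagent-only control would not reproduce. Conventional short duplexes at 10 nM generally provoke little such response, however. To mimic A's effect, stress would have to reduce STEAP4 severalfold relative to β-actin, and nothing here suggests that. Reagent exposure, fresh medium and increasing confluency are experienced by all the cultures. An unchanged signal with C would itself argue against a general duplex effect.

Duplex A should give roughly 25% of the control signal, perhaps nearer 30% with delayed onset, while duplex C should remain near 100%. The normalised STEAP4 band for A should thus be about a quarter as strong as that for C.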